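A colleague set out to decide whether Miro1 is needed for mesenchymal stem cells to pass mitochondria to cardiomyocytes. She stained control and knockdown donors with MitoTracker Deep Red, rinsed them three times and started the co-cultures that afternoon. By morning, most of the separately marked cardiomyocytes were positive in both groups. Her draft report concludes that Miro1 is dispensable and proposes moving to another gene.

The decision to drop Miro1 is premature, because the donors were used on the day they were stained. Three rinses clear the surrounding liquid but leave intracellular dye that later seeps out. Both groups could therefore have stained the cardiomyocytes directly, concealing a real knockdown effect.

She should repeat the work with a full day between labeling and mixing. Both donor lines need a PBS rinse and five washes in growth medium after staining, followed by the same 24 hours attached in dye-free medium. At collection, she should discard the spent medium, rinse, trypsinize and wash each pellet twice.

Each line also needs its own 0.4 µm insert control lasting as long as the co-culture. Subtracting the percentage of positive recipients obtained with unstained donors gives the background, which should approach zero with no shift in median fluorescence. A day is not established as sufficient for every cell type.

Only then should she compare the groups. A mitochondrial fluorescent protein should confirm the verdict, since resting cannot prevent dye from crossing cell junctions.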